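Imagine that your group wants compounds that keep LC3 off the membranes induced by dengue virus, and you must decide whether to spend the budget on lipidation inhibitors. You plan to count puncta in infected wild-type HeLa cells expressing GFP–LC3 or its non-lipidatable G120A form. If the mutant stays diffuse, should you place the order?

Notice that every cell in this plan is wild type. In dengue-infected HeLa cells, that background gives you hardly any G120A puncta. Delete ATG5, abolishing lipidation, and both reporters form puncta. You could spend your budget blocking a reaction that the puncta can do without.

So put each reporter, equally expressed, into knockout and parental cells. Subtract their respective mock counts, and use p62 and membrane staining to tell clumps from recruitment. If both reporters reach the target membranes in knockouts, spend the money on a screen for LC3 localisation itself.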